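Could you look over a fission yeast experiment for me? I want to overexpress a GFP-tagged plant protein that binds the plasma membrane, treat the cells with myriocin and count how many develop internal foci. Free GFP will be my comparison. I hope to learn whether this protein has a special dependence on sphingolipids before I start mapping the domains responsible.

Add GFP with a short plasma membrane anchor before you map anything. When overexpressed in budding yeast, even that simple protein forms inclusions in most myriocin-treated cells, while free GFP remains evenly spread. Whether this carries over to fission yeast is uncertain, so test it directly. Confirm that the anchored version reaches the cell surface, express all three proteins at similar levels, and count foci with and without drug. If only your protein responds, mapping is better justified. If anchored GFP responds similarly, do not call the dependence special.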